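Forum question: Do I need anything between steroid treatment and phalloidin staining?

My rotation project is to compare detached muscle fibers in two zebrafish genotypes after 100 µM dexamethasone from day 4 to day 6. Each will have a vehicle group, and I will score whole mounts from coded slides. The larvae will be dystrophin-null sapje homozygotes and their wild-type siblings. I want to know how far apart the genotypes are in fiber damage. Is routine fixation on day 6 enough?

Best answer: Routine fixation will do. People add an hour at 39 °C when dexamethasone-treated fibers look intact in the groups they want to compare, leaving no detachment from which to judge susceptibility. Your sapje homozygotes have a severe dystrophy, and their fibers detach extensively under normal rearing conditions. That already separates them from wild-type siblings, so there is no need to provoke further injury. Take all four groups from 28.5 °C directly into fixative, stain them together, and count the same somites on your coded slides.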